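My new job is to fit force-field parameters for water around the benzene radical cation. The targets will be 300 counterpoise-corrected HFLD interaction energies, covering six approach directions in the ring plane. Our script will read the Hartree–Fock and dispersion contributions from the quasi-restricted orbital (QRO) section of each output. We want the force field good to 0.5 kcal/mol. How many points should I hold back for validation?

The training and validation points will share a recipe, in which a restriction needed for one contribution is applied to both. If that restriction costs accuracy, holding points back won't reveal it, because both sets carry the same flaw.

For aromatic radical cations with water, taking the Hartree–Fock contribution from QROs typically costs close to 1 kcal/mol, in no established direction. Unrestricted Hartree–Fock (UHF) does several times better, perhaps through spin polarization. I could report an excellent fit to targets that already exceed our tolerance.

Holding back one whole direction, about fifty points, is reasonable once I've changed the script. Dispersion alone needs the restricted determinant, so it stays with the QROs. The counterpoise-corrected reference term should come from the UHF energies of the complex and fragments, whatever UHF's troubles in MP2, which don't transfer to this method. I'll log ⟨S²⟩ for each open-shell calculation and add QRO and restricted open-shell totals only where it strays badly, using 0.2 as a loose flag. Before fitting, I'll compare a representative geometry with DLPNO-CCSD(T) to test the targets themselves.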